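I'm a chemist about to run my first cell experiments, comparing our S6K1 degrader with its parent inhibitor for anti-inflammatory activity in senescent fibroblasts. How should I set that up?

Run matched dose responses of degrader and parent, but establish degradation before measuring inflammation, and don't rank them by phospho-S6, the usual activity marker. In RAS-induced senescence, the inhibitor LY2584702 suppresses it with little effect on IL1A or IL1B, while S6K1 depletion lowers cytokines with little change in phospho-S6, which S6K2 also maintains. Your compounds and senescence trigger may behave differently, so you need a pilot and controls that make a small result interpretable.

- Start with low-passage IMR-90 cells, ideally with a cell biologist supervising. Induce senescence with 10 to 20 Gy irradiation, or 25 to 50 µM etoposide for 48 hours. At day ten, confirm low EdU incorporation, beta-galactosidase staining and raised IL-6 against proliferating cells.
- Test 1 nM to 10 µM at 6 and 24 hours in senescent cells, blotting for S6K1, S6K2, phospho-S6 and total S6. Degradation can weaken at high doses through the hook effect.
- Take three doses forward, chosen by S6K1 loss, alongside vehicle, 100 nM rapamycin as a positive control, and an analogue that cannot bind the E3 ligase. That analogue is your best test of whether degradation adds anything, since the parent differs in permeability.
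- Treat from about day three to day ten, refreshing every 48 hours with DMSO matched at 0.1%. To test reversal of established inflammation, start at day ten instead.
- Collect the final 24 hours of medium for IL-6 and IL-8 ELISAs, and cells for IL1A, IL1B and IL6 qPCR. Normalize secretion to cell count and check viability, because toxicity can look anti-inflammatory.

Begin with three independent inductions, each split across all treatments, and use their variability to size the final study. For planning, assume a slight reduction with the parent, say 20%, and allow for none. Wells from one induction count as one replicate. Confirm that S6K1 is still depleted at harvest, and if you recruit cereblon, blot for GSPT1, whose unintended loss suppresses translation.

If rapamycin works but neither compound does, compare S6K1 and combined S6K1/2 siRNA before making more analogues. That will tell you whether the limitation is your molecule or the target.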